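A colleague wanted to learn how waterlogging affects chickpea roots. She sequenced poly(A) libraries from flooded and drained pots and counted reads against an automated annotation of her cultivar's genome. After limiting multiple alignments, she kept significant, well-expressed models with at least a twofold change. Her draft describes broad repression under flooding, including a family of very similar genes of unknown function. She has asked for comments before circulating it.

The unknown family needs identifying before the claim of repression can stand. Annotations sometimes present ribosomal DNA as ordinary genes, as soybean Wm82.a2 does dozens of times. If this one does too, less residual rRNA in the flooded libraries would lower all those models at once. Her filters could pass the entire block, and sharing multimapping reads fractionally would leave the underlying difference in place.

I recommend running barrnap on the assembly and intersecting its predictions with her gene coordinates. A transcript search against chloroplast and mitochondrial rRNAs would complete the screen. She should then state how many induced and repressed models are flagged, remove them from the count matrix, and redo normalization and testing. Genes for ribosomal proteins should remain, since they yield true messages.

The evidence for this problem is narrow and may not extend to her reference. She can check by calculating f, the share of each library's reads that match rRNA, counting each read once. Flagged models should move by roughly the flooded-to-drained ratio of f/(1−f). If no models match rRNA, this concern is settled.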